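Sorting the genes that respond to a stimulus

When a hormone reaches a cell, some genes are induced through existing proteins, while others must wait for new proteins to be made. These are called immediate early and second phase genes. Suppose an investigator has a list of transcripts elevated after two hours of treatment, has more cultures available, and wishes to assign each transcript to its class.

The customary test, checking whether induction survives cycloheximide at one late harvest, can overcount immediate early genes. Suppressed transcripts may catch up by then, even if cycloheximide alone has little effect. Instead, test when each transcript first rises and again later. Using linear values, calculate inhibition as 1 − (combined − untreated)/(stimulated − untreated). Conventionally, immediate early transcripts stay below 20% throughout, whereas 20–80% early inhibition indicates probable second phase despite later recovery. How widely such recovery occurs is uncertain, so plot the time course for each new system.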